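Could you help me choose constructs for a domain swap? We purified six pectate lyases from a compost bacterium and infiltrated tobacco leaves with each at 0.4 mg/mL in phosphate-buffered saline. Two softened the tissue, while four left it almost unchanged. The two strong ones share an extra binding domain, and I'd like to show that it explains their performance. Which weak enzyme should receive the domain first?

Hold off on cloning, because your weak enzymes may just be far from their preferred pH. You could spend months explaining a difference that the saline created. Measure each enzyme's polygalacturonate cleavage at 235 nm across pH 3.8 to 10, then dialyze it into its best buffer, omitting phosphate, which precipitates calcium. Reinfiltrate at matched protein and calcium, each next to its own final dialysate to reveal buffer injury. Evidence on the size of this effect is sparse, so repeat the saline patches too. Pick a recipient only among enzymes that are active in the tube yet still macerate poorly.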